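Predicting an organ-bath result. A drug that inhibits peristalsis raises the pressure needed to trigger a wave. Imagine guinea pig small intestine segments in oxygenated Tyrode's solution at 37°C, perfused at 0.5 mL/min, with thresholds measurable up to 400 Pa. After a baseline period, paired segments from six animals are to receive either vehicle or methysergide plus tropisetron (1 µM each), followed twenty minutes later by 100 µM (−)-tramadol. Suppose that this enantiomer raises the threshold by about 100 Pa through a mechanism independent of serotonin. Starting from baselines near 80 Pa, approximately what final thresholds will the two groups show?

The simple sum is 80 plus 100 Pa, so I want to see whether anything would move the starting point or cut off the rise.

My first concern is that the antagonists could inhibit peristalsis themselves. Methysergide blocks several 5-HT1 and 5-HT2 receptors, while 1 µM tropisetron blocks 5-HT3 receptors and only partly affects 5-HT4. Even if tramadol acts independently of serotonin, removing a necessary serotonin drive would lift that group's final threshold. However, distension-evoked peristalsis in guinea pig small intestine relies mainly on cholinergic transmission, with help from tachykinins and purines, and generally tolerates these antagonists in the bath. They would need to add several tens of pascals to separate the groups convincingly, whereas my rough expectation is ten or so at most. The twenty-minute pretreatment will show any such shift directly.

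Next I check whether range or time runs out. A threshold of 180 Pa leaves 220 Pa below the ceiling, so the response would have to be over three times the stated size to saturate the measurement. Perfusion at 0.5 mL/min keeps filling the segment until a wave fires. If that takes roughly 0.5–1 mL, I get a wave every minute or two, and a higher threshold just lengthens the wait somewhat. Twenty minutes is also ample for the antagonists to reach their receptors, while an oxygenated preparation normally stays usable considerably longer than this protocol requires.

I therefore expect final thresholds of about 180 Pa in both groups. Each should remain near 80 Pa during pretreatment and then rise by about 100 Pa with (−)-tramadol, with no appreciable difference between vehicle and methysergide plus tropisetron.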